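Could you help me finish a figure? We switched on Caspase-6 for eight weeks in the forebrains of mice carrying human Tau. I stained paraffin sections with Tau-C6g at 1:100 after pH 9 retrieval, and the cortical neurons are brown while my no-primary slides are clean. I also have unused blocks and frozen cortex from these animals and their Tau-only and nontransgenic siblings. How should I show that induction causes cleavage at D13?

Build the figure around a western blot. Expect your nontransgenic sections to turn brown too, although mouse Tau has no Tau-C6g epitope. Omitting the primary cannot reveal what the primary itself binds.

First, make cleaved reference protein by incubating 200 ng recombinant human Tau with 330 ng active Caspase-6 for one and four hours at 37°C. Also heat some Tau-only lysate (95°C, five minutes), spin, acetone-precipitate the supernatant, and digest 100 µg in caspase buffer.

Next, separate the digests, their undigested counterparts and 20 µg of cortex lysate per mouse by SDS-PAGE. Probe overnight at 4°C with Tau-C6g diluted to distinguish cut from intact reference, followed by a light-chain-specific secondary. Verify that the digests lose Tau12 reactivity but retain total Tau.

Your claim needs a Tau-sized band that is missing from nontransgenic cortex and intact reference, and stronger than in Tau-only siblings.

If nothing appears, leave the question open, especially if your digested lysate is blank too. This antibody can recognize cut recombinant Tau yet overlook cut brain Tau, and the little evidence available does not show that it detects cleavage occurring in vivo.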